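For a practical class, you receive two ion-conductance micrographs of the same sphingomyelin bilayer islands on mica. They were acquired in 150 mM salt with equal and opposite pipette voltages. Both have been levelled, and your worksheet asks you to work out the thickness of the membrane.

**Why not average the two island heights?**

The pipette rides highest over neutral surfaces and lower over charges of either sign. Charged mica therefore still looks too deep, inflating the islands.

**What does their difference represent?**

It tracks the charge contrast between lipid and mica almost linearly, and says nothing about thickness.

**What would give the thickness?**

Measure a step between identically charged, stacked bilayers. Otherwise, use atomic force microscopy at about 100 pN, or estimate it by modelling both standoffs and calculating apparent height minus lipid standoff plus mica standoff.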